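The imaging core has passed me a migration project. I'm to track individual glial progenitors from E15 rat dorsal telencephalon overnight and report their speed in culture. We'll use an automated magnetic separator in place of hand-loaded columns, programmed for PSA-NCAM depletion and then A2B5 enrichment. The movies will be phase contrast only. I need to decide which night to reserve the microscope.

My first thought is the night of the sort, but what would I be filming? The separator recognizes the same antigens as a manual column, and some neurons in this tissue carry A2B5. Automation will collect them just as faithfully. I should expect around three quarters of the output to be βIII-tubulin+, and my unlabeled tracks would mix their movements with those of the progenitors.

So I need selective culture before imaging. I'll put the eluted cells on fibronectin/laminin, feed them DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF, and split them twice over seven days. That brings neurons below what staining picks up. PDGF-AA is tempting for a motility project, but using it in place of bFGF would keep the neurons alive.

On day seven I'll stain a spare well, expecting A2B5, nestin and Sox2 to remain and βIII-tubulin to be gone. My report will describe the speeds as those of culture-selected progenitors. I'm reserving the microscope for the eighth night after dissection.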